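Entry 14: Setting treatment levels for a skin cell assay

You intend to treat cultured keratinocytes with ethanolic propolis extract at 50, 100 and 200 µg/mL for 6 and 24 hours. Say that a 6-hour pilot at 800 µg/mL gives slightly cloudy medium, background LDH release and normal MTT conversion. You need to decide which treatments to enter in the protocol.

Problem: None of the intended treatments has been tested. With some extracts, membrane leakage appears at intermediate doses although the top dose reads clean, and MTT can remain high in leaking cells. Treat that as a possibility to check with propolis.

Action:

1. Run twofold dilutions from 800 to 12.5 µg/mL for both 6 and 24 hours. Hold ethanol constant in phenol red-free medium, and include medium-only, vehicle and full-lysis wells.

2. Calculate percentage release as 100 × (treated − vehicle) / (lysis − vehicle).

3. Mix each dilution, and vehicle, with a fixed quantity of lysate. If propolis reduces the LDH signal, assess the cells by dye exclusion.

4. Read cell-free mixtures at 370 nm before and after a 4-minute low-speed spin. Percentage loss is 100 × (before − after) / before. Do not count on clearing the cloudiness to correct the LDH reading.

5. At each time, find the lowest dose exceeding 10% release. If it is 12.5 µg/mL, extend the series downward.

Enter only tested doses below that first failure, and include a leakage measurement on the final experimental wells.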